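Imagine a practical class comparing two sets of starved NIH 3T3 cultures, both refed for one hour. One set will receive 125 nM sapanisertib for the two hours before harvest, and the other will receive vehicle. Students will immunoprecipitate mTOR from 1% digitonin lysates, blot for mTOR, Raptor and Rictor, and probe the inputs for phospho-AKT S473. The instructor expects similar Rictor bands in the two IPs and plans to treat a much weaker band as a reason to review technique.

Question 1. Is the instructor right to expect similar Rictor bands?

Yes. Rictor recovery does fall in this system with everolimus or RapaLink-1, so a weaker band after those drugs can come from a perfectly good IP. This class is using sapanisertib, which at this dose leaves recovery unchanged. Both sets are also refed equally, so the rise caused by feeding applies to both.

Question 2. Would equal bands mean that the drug had failed?

No. Sapanisertib competes with ATP and suppresses kinase output without reducing partner recovery. Students should judge its action from the input blot, where phospho-AKT S473 will fall. Dividing each partner by precipitated mTOR, and then dividing the drug ratio by the vehicle ratio, should give about 1.

Question 3. What should a student do if Rictor, Raptor and mTOR are all faint in one IP?

The student should troubleshoot as usual, starting with the input. If the input is also weak, the student should check extraction and prepare fresh lysate. If it is normal, the student should check the antibody and beads and repeat the capture.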